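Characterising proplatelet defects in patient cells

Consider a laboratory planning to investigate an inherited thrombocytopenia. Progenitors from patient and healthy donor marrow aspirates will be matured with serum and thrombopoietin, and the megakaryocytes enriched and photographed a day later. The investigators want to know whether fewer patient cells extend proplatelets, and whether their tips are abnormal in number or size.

Choose the medium for the final day before committing patient material. Carrying on with serum seems natural, but in at least some mouse marrow and fetal liver cultures, more mature megakaryocytes form proplatelets within 24 hours when it is removed. Laboratories have had mixed results, and a benefit in human cells has not been established. It deserves a pilot, because poor formation in healthy controls would make a patient's deficit harder to see.

In the mouse procedure, cells mature in DMEM with serum and 50 ng/mL thrombopoietin. Fetal liver takes 72 or 96 hours, and lineage-depleted marrow takes 72 hours with hirudin. Gradient enrichment is followed by 24 hours without serum, when hirudin can also be dropped. For human cells, retain your established maturation protocol and test only the last stage.

Enrich megakaryocytes from a healthy donor and divide them between the usual medium and serum-free medium, with the same cell density and thrombopoietin concentration. After 24 hours, record the number bearing proplatelets and the total number of live megakaryocytes, and divide the first by the second. The absolute count is essential, since the death of round cells raises the fraction without adding a single proplatelet. Complete this comparison on three independent preparations, and repeat it whenever the serum lot changes.

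Medium also matters when interpreting shape. Mouse marrow megakaryocytes make more tips, of smaller diameter, without serum. In case human cells do likewise, compare patient tips only with control tips grown in the same medium. Where serum must stay, 50 nM palbociclib for 24 hours increases formation over a DMSO control in mouse marrow cells, though it would need its own pilot in human cultures.

If the donor cells survive acceptably and both the count and fraction rise, assay patients and controls serum-free. If they do not, run both groups in the established medium.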